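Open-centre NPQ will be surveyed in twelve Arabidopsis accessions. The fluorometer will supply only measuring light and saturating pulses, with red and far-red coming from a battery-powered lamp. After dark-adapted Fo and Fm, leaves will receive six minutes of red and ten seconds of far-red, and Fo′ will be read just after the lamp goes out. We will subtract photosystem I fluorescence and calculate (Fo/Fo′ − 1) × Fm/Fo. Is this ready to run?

Review: Because Fo and Fo′ will be close, I looked for anything that might make the instrument respond differently between them. Equipment used to set a sample's state can also disturb its readout. In this assay, a fluorometer's own far-red source can strengthen the measuring beam, raising Fo′ and making open-centre NPQ look too small.

That requires the internal source to be running while Fo′ is recorded. Here the far-red comes from a separately powered lamp, which is in any case off by then. The fluorometer is in the same condition for both readings, so there is no such increase to correct. The survey can proceed as written.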